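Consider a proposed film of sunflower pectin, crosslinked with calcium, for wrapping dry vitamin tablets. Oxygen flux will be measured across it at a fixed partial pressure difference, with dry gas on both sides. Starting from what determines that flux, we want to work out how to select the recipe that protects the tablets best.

Varying only the calcium chloride dose wrongly treats the anion as irrelevant. Flux equals PΔp/L, where P is permeability, Δp is the pressure difference and L is thickness. Permeance times thickness therefore isolates P. With calcium fixed, propionate or acetate lowers dry P in one citrus pectin, perhaps because higher pH ionizes more crosslinking sites. Sunflower pectin may behave differently, and labs' results conflict. So measure P at working humidity on four independent films each with propionate and equimolar chloride, excluding faulty runs. Choose propionate if its reduction exceeds the scatter.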